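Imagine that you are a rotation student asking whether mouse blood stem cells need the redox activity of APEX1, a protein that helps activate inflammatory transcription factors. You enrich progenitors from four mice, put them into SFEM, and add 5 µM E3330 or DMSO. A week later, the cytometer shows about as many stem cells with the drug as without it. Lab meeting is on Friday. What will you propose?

Most of you would try more drug and then declare the activity dispensable. The trouble is that every one of those wells still contains SFEM. In that albumin-containing medium, cells differentiate and pour out inflammatory cytokines, which may replace the basal interferon signaling you took away. You can keep raising the dose and see nothing.

So propose changing the medium. Polyvinyl alcohol, or PVA, lets you leave albumin out and keeps those cytokines low. There, the same dose can cost you about half your stem cells.

Give each mouse four conditions, DMSO and drug in each medium, and check that the cytokines really differ. Count stem cells as absolute numbers. Divide drug by DMSO, take logs, and subtract the SFEM value from the PVA value. If that difference is reliably negative across mice, inhibition is stronger in PVA. Confirm it with APX2009.

Be modest about the reason, though. Albumin might also soak up drug, so measure the free concentration. And you will need transplants before you say anything about function.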